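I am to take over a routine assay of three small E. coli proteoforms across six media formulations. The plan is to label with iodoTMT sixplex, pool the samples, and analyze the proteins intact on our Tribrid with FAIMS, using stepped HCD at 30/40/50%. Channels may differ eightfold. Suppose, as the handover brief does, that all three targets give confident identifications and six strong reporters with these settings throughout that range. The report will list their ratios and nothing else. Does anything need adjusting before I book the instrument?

These ratios arise when tags on cysteines break during fragmentation and release one reporter for each sample. With a single stepped scan, the same spectrum has to supply those reporters and enough backbone fragments to name the proteoform.

In a survey, that would worry me. For small E. coli proteoforms at this channel spread, roughly three quarters of cysteine-containing identifications lack a full reporter set, most likely because sequencing energies are too gentle to free the reporters well. I would then use CID at 25% for identification and a separate HCD scan at 80% for reporters, giving up about 30% of identifications to quantify twice as many proteoforms.

My report, however, covers three named targets, and each has six strong reporters across the range I need. Missing channels elsewhere in the lysate cannot change their ratios, and extra quantified proteoforms would go unused.

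I will look over the target spectra during ordinary quality control, as I would for any batch. I am booking the instrument with the stepped method unchanged.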